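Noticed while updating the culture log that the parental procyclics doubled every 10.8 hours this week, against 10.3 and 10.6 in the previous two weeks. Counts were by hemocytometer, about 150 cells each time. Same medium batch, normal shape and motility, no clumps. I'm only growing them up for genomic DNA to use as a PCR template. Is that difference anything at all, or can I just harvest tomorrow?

That difference is nothing to worry about, so go ahead and harvest tomorrow. Counting 150 cells carries about 8% sampling error, which over a day or two of growth can move the calculated doubling time by half an hour or more. Your three values are effectively the same, and all are normal for procyclics. Even a real slowdown of that size wouldn't matter for a PCR template.

For the harvest, I'd do the following:

- Take about 5 mL at mid to late log phase, around 1 × 10^7 cells per mL. That should give a few micrograms of DNA, enough for a hundred or more reactions.
- Spin at about 1,000 to 1,500 × g for 10 minutes and wash once in PBS to remove serum and hemin, which can inhibit PCR.
- Use a standard blood and tissue column kit with proteinase K and RNase A, and elute in 50 to 100 µL. Phenol-chloroform extraction and ethanol precipitation is better if you want very long fragments.
- Start with 10 to 20 ng of DNA per reaction.

If tomorrow gets busy, the washed pellet can wait at -20 or -80 °C. It's worth freezing a second pellet anyway, as it saves growing them up again the next time you need template.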